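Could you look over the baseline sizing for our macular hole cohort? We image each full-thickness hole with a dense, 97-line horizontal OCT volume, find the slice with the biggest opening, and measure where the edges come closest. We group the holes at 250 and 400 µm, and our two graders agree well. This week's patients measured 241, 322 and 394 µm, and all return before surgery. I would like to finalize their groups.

Rescan them when they return. A hole's size is its waist along its widest meridian, which usually runs obliquely or vertically. Horizontal slices therefore tend to read low, even when they are dense and your graders agree.

Center about 24 radial sections on each hole, pick the widest, and measure its narrowest gap parallel to the pigment epithelium. Assign groups from that value.

Until then, flag 241 as possibly medium and 394 as possibly large. Standard rasters lose roughly 50 µm. Yours probably loses less, but evidence is sparse, so average your own radial-minus-horizontal differences.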